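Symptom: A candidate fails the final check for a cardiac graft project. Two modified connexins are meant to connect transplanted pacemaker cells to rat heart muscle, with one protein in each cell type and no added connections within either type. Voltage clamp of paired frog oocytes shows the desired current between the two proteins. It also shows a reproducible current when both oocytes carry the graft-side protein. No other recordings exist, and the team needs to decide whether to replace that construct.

Action: Retest the construct in mammalian cells before replacing it. A connexin can self-couple in oocytes without detectably doing so in a mammalian host. Dual-patch Cx43/Cx45 knockout cells, starting with about ten pairs each for both same-protein conditions, the mixed condition and untransfected controls. Confirm membrane localization. Keep the construct if only mixed pairs exceed background and the uncertainty excludes leakage that would disturb pacing. Redesign if self-coupling persists. This mismatch is known from just one variant, so yours may still leak, and a pass needs confirming in rats.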